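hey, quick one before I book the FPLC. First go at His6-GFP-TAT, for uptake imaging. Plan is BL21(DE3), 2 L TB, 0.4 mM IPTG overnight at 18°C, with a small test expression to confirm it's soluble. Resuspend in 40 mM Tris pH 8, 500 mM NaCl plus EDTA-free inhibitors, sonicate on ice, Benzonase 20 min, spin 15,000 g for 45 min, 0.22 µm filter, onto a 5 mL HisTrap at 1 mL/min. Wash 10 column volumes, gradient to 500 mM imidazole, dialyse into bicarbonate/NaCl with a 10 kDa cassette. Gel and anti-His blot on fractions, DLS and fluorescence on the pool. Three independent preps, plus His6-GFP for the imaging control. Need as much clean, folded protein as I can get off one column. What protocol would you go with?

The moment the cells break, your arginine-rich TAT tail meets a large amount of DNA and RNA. Your salt weakens that attraction, but does staying soluble mean the fusion will bind nickel? This cannot be settled from principles. Experiments on cationic fusions, though few so far, indicate that much is often lost in the flow-through and wash, for uncertain reasons, and that sarkosyl treatment can greatly improve capture and purity.

I would lyse as planned, then add one volume of 2% sarkosyl in lysis buffer to nine volumes of unclarified lysate. Mix gently for 15 to 18 hours at room temperature. Spin, filter, load and wash as written, then elute with 0.2% sarkosyl in your imidazole buffer. Dialyse thoroughly into detergent-free bicarbonate/NaCl before checking DLS and fluorescence. On the first prep, run a small untreated portion too, and blot both flow-throughs to see how much you rescued.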